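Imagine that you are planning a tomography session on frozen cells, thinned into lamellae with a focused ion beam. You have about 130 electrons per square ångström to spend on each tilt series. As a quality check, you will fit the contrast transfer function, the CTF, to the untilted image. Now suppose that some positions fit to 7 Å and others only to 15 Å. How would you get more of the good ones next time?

Most of you will want to take fewer images and give each more electrons. On lamellae, going from about one to nine electrons per square ångström does improve signal-to-noise, and the fit's confidence score rises. But the resolution of the untilted fit hardly changes. That number follows local thickness, and thinner areas fit further. We know this for Dictyostelium on an energy-filtered 300 kV microscope, and it is your starting expectation elsewhere.

You also pay for those brighter images. At fixed total dose, five- or ten-degree steps align worse and give poorer ribosome template matching than steps of one to three degrees. Three degrees finds ribosomes as well as one degree, in about a third of the time.

So here is what you do, using data you already have. First, take the motion-corrected image at effective zero tilt, remembering that the lamella has a pretilt. Second, fit it with Gctf or CTFFIND4, and write down score and resolution separately. Third, align the series by patch tracking, reconstruct it and measure local thickness in IMOD. Fourth, plot resolution against thickness, comparing similar doses and defoci.

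Expect a trend with plenty of scatter, since thickness explains about a third of the variation at the lowest doses and more at higher ones. Should there be no trend, examine fit settings, drift and contamination, and compare two doses at matched thickness before touching the milling.

Could you just mill a bad area further? That might not rescue it, because thick areas may also be dirtier or less well vitrified. Choosing areas that are already thin makes sense regardless.

With the trend in hand, then, put your positions on thin areas and try a few thinner lamellae beside your usual ones. Collect dose-symmetrically, sixty degrees either side of the pretilt, in three-degree steps at about 3.2 electrons per square ångström each.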